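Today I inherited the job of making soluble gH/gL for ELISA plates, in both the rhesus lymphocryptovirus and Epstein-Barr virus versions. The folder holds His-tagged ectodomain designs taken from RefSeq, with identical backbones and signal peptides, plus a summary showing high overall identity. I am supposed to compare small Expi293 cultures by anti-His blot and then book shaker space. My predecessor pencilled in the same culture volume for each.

Equal volumes assume that both designs encode the real proteins, and an identity score cannot tell me that. Five wrong residues in 700 cost less than one percentage point.

Rhesus gH is a specific worry. Around residue 614, its RefSeq entry has what is probably an assembly mistake, which keeps the reading frame open but removes a cysteine and cripples expression. If our ectodomain includes that stretch, I should anticipate far less rhesus protein. A missing disulfide would make sense, although that mechanism is untested.

So the shakers can wait. I will fetch the independently resequenced genome of that strain, translate gH, and line it up with our design and several relatives. I need to read each position, watching for a gap with mismatches beside it. The other designs get the same treatment. Then I will order the version that both the reads and conservation support.

My pilot will include original and repaired rhesus gH beside Epstein-Barr gH, all with gL. I will compare unsaturated dilution series at matched total protein and book volumes from those, since repair does not promise equal yields.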